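A materials scientist would expect accurate segmentation to yield accurate pore sizes. But gel droplets trapped within pores are treated as boundaries, shortening the measured distances. Formulations with more droplets then seem finer. A correctly drawn object can still be the wrong kind of object.

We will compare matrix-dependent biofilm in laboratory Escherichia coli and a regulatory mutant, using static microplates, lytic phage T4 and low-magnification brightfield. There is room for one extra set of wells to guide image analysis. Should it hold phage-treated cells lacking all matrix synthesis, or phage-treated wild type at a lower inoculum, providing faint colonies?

Both analyses infer identity from outline, so anything sharing that outline can distort a comparison.

- Real walls correspond to matrix-built colonies.
- Droplets correspond to clumps formed without matrix.
- Droplets reduce diameters, whereas clumps would increase biomass.

Choose the matrix-null cells. In Vibrio cholerae, lysis can produce large aggregates in deficient strains, masking their defect. That is only a suspicion for E. coli, but faint wild-type colonies cannot test it.

Follow the null wells throughout, keeping a few phage-free. If aggregates appear and exceed mature wild-type colonies, exclude them with one maximum area for all strains. Check that held-out null wells score near zero, and use a matrix label if sizes overlap.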